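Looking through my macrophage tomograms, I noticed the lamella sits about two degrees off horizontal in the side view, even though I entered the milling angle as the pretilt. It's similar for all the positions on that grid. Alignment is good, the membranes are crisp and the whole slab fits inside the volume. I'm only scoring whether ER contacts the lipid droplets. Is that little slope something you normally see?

Yes, a residual slope of two degrees is entirely normal, and it won't affect your contact scoring. The milling angle is a nominal value that assumes a flat grid, seated identically in both microscopes. Since all your positions share the offset, the grid was most likely sitting slightly differently in the FIB shuttle or on the TEM stage. A small rotation during loading or a gentle bend in the grid can also contribute.

Good alignment, crisp membranes and a slab that fits inside the volume are what matter, so I'd use these tomograms as they are. Rotating the whole volume doesn't change the distance between the ER and a droplet.

If you'd like a level side view for a figure, rotate a copy, or adjust the tilt angle offset and X-axis tilt in IMOD's positioning step.

For scoring, fix your contact criterion beforehand, for example a gap of 30 nm or less across several consecutive slices. The missing wedge blurs the tops and bottoms of droplets, and milling often removes them, so record negatives as "no contact seen within the lamella".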